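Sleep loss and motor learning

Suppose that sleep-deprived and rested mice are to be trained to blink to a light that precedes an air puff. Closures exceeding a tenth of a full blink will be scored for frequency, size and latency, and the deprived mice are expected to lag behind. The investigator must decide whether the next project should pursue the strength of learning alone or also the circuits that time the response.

A cutoff of one tenth seems, on anecdotal evidence, to admit random eyelid movements. These could give poor learners an apparent timing defect and misdirect the project. Plot amplitude against latency, and model latency with and without each trial's amplitude. Adjustment might also remove a genuine defect, so estimate false detections by applying the same detector to unscreened, stimulus-free recording and dividing that rate by the cued rate. When deprived mice have the greater false share and adjustment narrows the gap, plan around the adjusted result and report both. When the models agree or false detections are rare, plan around the unadjusted one.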